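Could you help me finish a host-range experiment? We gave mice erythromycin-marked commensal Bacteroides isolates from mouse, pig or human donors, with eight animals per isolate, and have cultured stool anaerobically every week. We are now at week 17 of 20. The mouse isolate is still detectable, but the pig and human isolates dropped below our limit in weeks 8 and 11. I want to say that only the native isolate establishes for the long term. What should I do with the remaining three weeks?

Use them to prepare for dissecting all three groups, because your claim depends on what remains inside the stool-negative mice. Stool measures shedding, and a strain can be missing from it for two or three months while remaining readily countable in gut contents. That evidence is limited to one enterobacterial background, so test it directly for Bacteroides.

At week 20, collect a final stool from each mouse. Then recover the contents of the proximal small intestine, ileum, cecum and colon separately, avoiding carryover. Weigh, homogenize and dilute them promptly, and culture them anaerobically on your stool medium.

Multiply colonies by the dilution factor and suspension volume, then divide by the product of plated volume and sample mass to get CFU/g. The same calculation for one colony gives that sample's limit.

Compare the isolates' loads and positive fractions region by region, and verify the identity of colonies from stool-negative animals. If a foreign isolate turns up, report carriage without detectable shedding and say where. Otherwise, report it as undetected at those sites and limits.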